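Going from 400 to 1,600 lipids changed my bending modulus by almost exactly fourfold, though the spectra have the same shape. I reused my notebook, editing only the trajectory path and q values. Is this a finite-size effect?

Almost certainly not. Four is your area ratio, so the notebook probably still contains the old area, box length or lipid count. Real finite-size effects are much smaller.

For a height transform divided by the number of grid points, κ = kT/(Aq⁴⟨|h(q)|²⟩), so keeping the old A makes κ four times too large. Other conventions can reverse that. If the area is right, check the FFT normalisation, especially if the grid grew, and confirm that the lowest q halved.

Read the box from the trajectory, derive the area, grid spacing and q from it, and rerun both systems in a fresh kernel. The normalised spectra should overlap at shared q. A synthetic surface with known κ will then check the absolute scale, including your original value.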